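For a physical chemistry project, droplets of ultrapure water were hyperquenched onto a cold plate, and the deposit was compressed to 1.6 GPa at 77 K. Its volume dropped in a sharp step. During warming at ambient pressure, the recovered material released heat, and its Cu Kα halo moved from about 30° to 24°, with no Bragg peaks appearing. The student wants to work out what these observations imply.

The deposit contains only water, and that determines how the data can be read.

A halo arises from a characteristic spacing, approximately d = λ/(2 sin θ). With λ = 1.54 Å, moving from 2θ = 30° to 24° takes d from about 3.0 to 3.7 Å, consistent with a more open network. The exotherm shows that enthalpy fell, and the absence of Bragg peaks argues against crystallization.

Both quantities are differences between end states, so they do not specify a pathway. In a concentrated solution this matters, because a solute-dominated glass can soften and shed its densification near water's transformation temperature. One would then check whether the pressure-annealed dense glass retains a separate, lower glass transition, and follow the halo closely. Labs differ on where that behavior begins, so check it if you ever add solute.

Here there is no solute to create such a glass, and the standard reading holds. Report the polyamorphic conversion of high-density to low-density amorphous ice, and integrate the baseline-subtracted heat flow over time, dividing by the moles of water, to obtain the molar heat released.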